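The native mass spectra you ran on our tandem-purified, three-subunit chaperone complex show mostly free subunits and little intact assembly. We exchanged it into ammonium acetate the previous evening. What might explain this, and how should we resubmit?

Most likely the complex dissociated overnight in ammonium acetate, although our source conditions could also be responsible.

1. Highly charged monomers alongside stripped dimers would indicate gas-phase dissociation, so we'll check for those and try gentler voltages.
2. If gel filtration shows dissociation only in ammonium acetate, exchange immediately before spraying, starting at 200 mM, pH 7 to 7.5.
3. If it also dissociates in storage buffer, concentrate it and restore any required cofactor, keeping magnesium and nucleotide near 100 µM for spraying.

Please send about 50 µL at 10 to 20 µM from a fresh gel filtration peak, on ice in its usual buffer, with the recipe, a gel and tagged subunit masses. We'll exchange it on the day. If it still dissociates, mass photometry after mild crosslinking is the fallback.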